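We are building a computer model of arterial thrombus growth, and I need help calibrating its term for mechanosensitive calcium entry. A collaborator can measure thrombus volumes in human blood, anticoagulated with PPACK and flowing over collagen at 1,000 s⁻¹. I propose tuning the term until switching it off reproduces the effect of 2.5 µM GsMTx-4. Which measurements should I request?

Your term could absorb an effect on P2X1. That channel supports thrombus growth, and GsMTx-4 suppresses its calcium responses by roughly 40% in washed platelets.

Request donor-matched volumes for vehicle, 2.5 µM GsMTx-4, 1 µM NF449 to antagonise P2X1, and both compounds. Calculate the total effect as 1 − (GsMTx-4/vehicle), and action beyond P2X1 as 1 − (both/NF449). Neither is established as the truer mechanosensitive contribution, so calibrate against each separately, disabling P2X1 in the model for the second. Present both sets of predictions, each with its reference condition.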